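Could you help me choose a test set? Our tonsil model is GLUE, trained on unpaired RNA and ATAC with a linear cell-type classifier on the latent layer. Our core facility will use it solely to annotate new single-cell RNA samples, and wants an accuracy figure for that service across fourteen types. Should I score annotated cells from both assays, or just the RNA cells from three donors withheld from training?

Your model shares one space between two kinds of measurement, while only one supplies labels. That can be costly when labels have to cross to the other kind, probably because the space bends toward distinctions that the unlabeled data don't follow. In GLUE, an added RNA classifier tends to lower accuracy on ATAC cells, even for shared types, which is why unsupervised integration followed by nearest neighbors is the default for transfer.

Your facility, though, will feed in RNA alone. The ATAC cells may well be poorly aligned, but that can't make a direct measurement of RNA accuracy wrong. Including them would mix in a task that nobody will request.

Use the three withheld RNA donors. Calculate recall for each of the fourteen types, and report the mean.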